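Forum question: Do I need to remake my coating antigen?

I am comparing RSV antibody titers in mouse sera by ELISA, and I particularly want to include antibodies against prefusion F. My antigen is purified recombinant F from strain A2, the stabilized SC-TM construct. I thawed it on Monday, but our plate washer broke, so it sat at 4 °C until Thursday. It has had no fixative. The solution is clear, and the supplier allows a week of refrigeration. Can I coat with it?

Best answer: Yes, coat your plates as planned.

Three days in the fridge would be a real concern if your antigen were unfixed RSV particles. The F on virions refolds spontaneously and irreversibly, and on Vero-grown A2 little of the prefusion form may be left by then, especially after sonication. Such an antigen still binds motavizumab, which recognizes both conformations, but largely misses prefusion-specific antibodies. It has to be harvested gently and either used that day or fixed while fresh.

Your tube contains SC-TM, a purified protein engineered to stay prefusion. The timescale for virions does not apply to it, and you are within the supplier's storage limit. There is no reason to add formaldehyde or discard the aliquot.

Use your normal coating concentration and run serial dilutions of the sera. Include blank wells, a negative serum and your usual positive control, ideally a prefusion-specific antibody such as AM22. If those controls meet your normal criteria, calculate the titers as usual and note the thaw date in your records.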